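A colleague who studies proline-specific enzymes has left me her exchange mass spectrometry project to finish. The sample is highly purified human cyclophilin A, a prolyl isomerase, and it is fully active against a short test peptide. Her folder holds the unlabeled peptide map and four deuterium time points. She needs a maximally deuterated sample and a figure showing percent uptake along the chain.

Could this enzyme damage itself while unfolding? That concern applies to active proteases, which may cut themselves in guanidine and so need controls with and without inhibitor. Cyclophilin A isomerizes prolyl bonds without hydrolyzing them, so one ordinary control will do.

I'll give it three hours at 25 °C in reducing buffer with 6 M deuterated guanidine, matching her deuterium fraction, and follow her quench and digestion. For the figure, I'll plot each peptide's mass shift as a percentage of its shift in that control.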